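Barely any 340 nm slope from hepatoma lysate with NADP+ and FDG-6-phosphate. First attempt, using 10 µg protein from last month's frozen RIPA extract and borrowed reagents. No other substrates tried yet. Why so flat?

My best bet is too little active enzyme for a very poor substrate. G6PD oxidises FDG-6-phosphate far more slowly than glucose-6-phosphate, so 10 µg of even good lysate could look flat. RIPA detergents and storage may have reduced the activity further. Degraded reagents or an unsuitable reader setup are less likely.

The quickest test is to give the same extract 1 mM glucose-6-phosphate with 0.5 mM NADP+ in 50 mM Tris, pH 7.8, and 5 mM MgCl2. Read 200 µl in a UV-transparent plate for 15 minutes at 37°C. Run fresh lysate and purified G6PD alongside, each with a no-substrate blank.

If the old extract works well, the limitation is the FDG-6-phosphate reaction. If only fresh lysate and purified enzyme work, replace the extract. If everything is flat, replace the NADP+ and check the reader with 100 µM NADPH, which should give about 0.62 above blank in a 1 cm cuvette, or roughly 0.35 in the well.

For the next attempt, briefly sonicate fresh cells on ice in assay buffer with 0.1% Triton X-100 and protease inhibitors, clarify and assay that day. The Triton also releases H6PD, the endoplasmic reticulum enzyme proposed to oxidise FDG-6-phosphate. Try 25, 50 and 100 µg protein with 1 to 2 mM substrate for an hour, going up to 30 mM if needed. Let the background settle before adding substrate, since endogenous metabolites also generate NADPH. A real rate should scale with protein after blank subtraction.

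Do check the borrowed stock's identity and concentration, because you need millimolar nonradioactive compound, and a radioactive or decayed tracer preparation contains far too little for absorbance.

If it stays flat while glucose-6-phosphate works, switch to NADPH fluorescence (340 nm excitation, 460 nm emission) for sensitivity, or use permeabilised microsomes to enrich H6PD. LC-MS is the fallback for detecting the oxidised product directly. Even with a flat lysate trace, intact cells can make that product through G6PD. This may not hold in your line, so if you need to identify the enzyme, measure the product in FDG-treated cells after separate G6PD and H6PD knockdowns.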